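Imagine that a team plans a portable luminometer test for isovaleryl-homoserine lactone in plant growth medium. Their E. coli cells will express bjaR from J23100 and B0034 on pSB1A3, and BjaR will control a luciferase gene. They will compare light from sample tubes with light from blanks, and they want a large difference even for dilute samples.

What limits the contrast?

Abundant BjaR activates its promoter without inducer, so blanks glow. Counting photons for longer leaves that ratio unchanged.

What should they change first?

They should weaken bjaR translation by replacing B0034 with B0033, keeping ATG and luciferase translation unchanged. With GFP, leak falls roughly tenfold and induced output rises roughly fourfold. Luciferase's gain may differ.

How should they handle dilute samples?

The swap roughly quadruples the half-maximal inducer concentration, so they should add BjaR S107R to regain sensitivity, measure light at their working concentration and keep B0033 if that signal holds.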